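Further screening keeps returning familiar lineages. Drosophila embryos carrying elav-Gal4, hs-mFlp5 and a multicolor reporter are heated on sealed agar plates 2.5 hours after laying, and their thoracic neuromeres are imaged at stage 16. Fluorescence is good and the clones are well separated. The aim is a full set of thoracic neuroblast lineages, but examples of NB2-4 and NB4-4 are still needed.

The likely cause is that the shock comes too early for these neuroblasts. Flybow recombination appears to follow delamination, so heating the neuroectoderm does not reliably mark cells that leave it later. Lengthening the shock risks crowding the image with lineages you already have.

To correct this, add a separate cohort that receives its only shock at stage 11, about 6–7 hours after laying at 25°C. Try 28 minutes at 37°C, then allow 20 hours at 14.5°C and 2 hours at 25°C before imaging. Continue taking early lineages from embryos shocked at stages 5–8, since later induction captures only their younger progeny.

To check the correction, record lineage frequencies for each cohort. The mechanism is deduced from clone recovery, and neither window guarantees every lineage. If one remains rare, bring the shock closer to its delamination before mounting more embryos.

Undersized clones can persist without indicating a fault. Recombination often misses the first division, so NB4-2, for example, usually appears without RP2. When an entire lineage is required, label a single neuroectodermal cell with DiI.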